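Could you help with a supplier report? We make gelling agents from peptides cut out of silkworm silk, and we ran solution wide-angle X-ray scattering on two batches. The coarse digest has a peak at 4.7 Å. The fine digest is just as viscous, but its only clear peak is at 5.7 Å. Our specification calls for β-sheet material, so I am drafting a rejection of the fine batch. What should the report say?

Hold the rejection. β-sheet fibrils can lack the 4.7 Å reflection because reflections depend on the whole lattice. Your 5.7 Å peak may be the distance between stacked sheets, although 8–12 Å is more familiar. Record an infrared spectrum in D₂O, free of trifluoroacetate, matching the scattering sample's concentration, acidity, counterion and age. Look for a strong, narrow band near 1620 cm⁻¹, and check for fibrils by cryo-electron microscopy. If both appear, report differently packed β-sheets, with stacking as a tentative assignment. Until then, write that β-sheets are not excluded.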